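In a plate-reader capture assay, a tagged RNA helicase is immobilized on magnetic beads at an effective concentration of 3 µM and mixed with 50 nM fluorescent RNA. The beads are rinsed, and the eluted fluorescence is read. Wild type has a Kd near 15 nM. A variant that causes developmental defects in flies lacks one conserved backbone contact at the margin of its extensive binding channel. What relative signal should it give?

Fluorescence counts complexes that form and then survive rinsing, so the fly phenotype cannot supply the answer.

For total protein P, RNA sites R and complex C, mass action gives Kd = (P − C)(R − C)/C. Writing S = P + R + Kd and solving gives

C = [S − sqrt(S² − 4PR)]/2.

Because protein is in excess, C/R is approximately P/(P + Kd). This is over 99% at 15 nM and about 95% at 150 nM.

During rinsing without rebinding, dC/dt = −koff × C, where koff is the dissociation rate. After time t, equally loaded beads therefore give

variant/wild type ≈ [(P + Kd,wt)/(P + Kd,variant)] × exp[−(koff,variant − koff,wt) × t].

The first factor stays near one while P greatly exceeds both constants. The second does too if the many remaining contacts keep release slow. Predict a signal near wild type, and lower it for misfolding, loss of a buried or base-specific contact, or marginal retention.

These numbers are illustrative, and experimental agreement varies between labs. Check your variant by titrating protein through the Kd range with much less RNA, and by varying rinse time.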